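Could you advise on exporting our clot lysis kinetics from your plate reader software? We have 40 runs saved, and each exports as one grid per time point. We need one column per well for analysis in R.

I would first look for a list or column layout in the export settings, which most plate reader packages offer for kinetic data. The wording depends on the software, but look for "table", "list" or "columns" in place of "plate" or "matrix". Export one run as CSV or tab-delimited text, with raw absorbance and elapsed time. If that works, save the settings and check for a batch export option for the other 39.

If there is no such option, reshaping the existing grids in R is straightforward and may be quicker anyway. Read each file with readLines(), locate the start of each grid, and extract its time and the eight plate rows, assuming 96 wells. Use pivot_longer() to get run, time, well and absorbance, then pivot_wider(names_from = well, values_from = absorbance) for one column per well. Wrap this in a function and apply it across list.files(), using the filename as the run identifier.

Keep the long version too, since it suits ggplot2 and calculating time to 50% lysis by well. Convert times to numeric minutes, watch for overflow readings stored as text, and compare a couple of curves, such as A2 and B1, with the originals to catch swapped rows and columns.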